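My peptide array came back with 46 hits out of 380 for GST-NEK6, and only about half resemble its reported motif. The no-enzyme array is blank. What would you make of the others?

Many of them are probably real NEK6 substrates, at least on an array. A motif describes a preference, and densely spotted peptides with plenty of enzyme let weaker sequences score. I'd rank all 46 by intensity first. If the motif matches cluster at the top, the rest are probably just poorer substrates. Also realign each peptide on every serine and threonine, looking for leucine or another hydrophobic residue at -3, because the phosphorylated residue may not be the central one.

The next possibility is that the enzyme is sticking to some spots, which your blank can't reveal. NEK6 autophosphorylates, so bound enzyme can look like a phosphorylated peptide with radiolabel or a general phosphate stain. Suspect this for very hydrophobic or highly charged hits, especially any without a phosphorylatable residue. Stronger washes with high salt and SDS should reduce it, if the array tolerates them.

A copurifying kinase is another candidate, mainly if the prep came from insect or mammalian cells. The clue is a second motif among the outliers, such as acidic residues at +1 and +3 for CK2, arginines at -3 and -2 for PKA, or proline at +1, which NEK6 dislikes. Further purification or enzyme from another source would address that.

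The most useful next experiment is a pair of arrays, one with about a fifth as much enzyme and one with identically prepared kinase-dead NEK6 (K74M/K75M) at the original amount. Good substrates should persist on the first, and anything appearing on the second points to a contaminant. Sticking can pass both tests, so probe with anti-GST as well.

Then test six to ten strong outliers as soluble peptides at around 100 µM, alongside alanine substitutions at the suspected sites and two motif matches. Mass spectrometry will settle any ambiguous ones. Include cleaved or His-tagged NEK6 at the same molarity, since a GST fusion can sometimes phosphorylate substrates the untagged kinase doesn't, which a kinase-dead control won't reveal. That may not apply to NEK6, but suspect it if outliers drop out while the motif matches persist. Those that hold up are worth testing in the full-length protein, where the site may be buried.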